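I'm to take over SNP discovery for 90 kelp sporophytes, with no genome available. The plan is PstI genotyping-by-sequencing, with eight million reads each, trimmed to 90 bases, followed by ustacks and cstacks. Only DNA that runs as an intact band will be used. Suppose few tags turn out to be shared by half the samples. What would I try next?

Degraded DNA is the obvious suspect, but the gel screen takes care of that. I'm less sure about judging what samples share from a merged list. Whatever a merge silently drops looks as though it was never there. In plants, cstacks can lose most shared tags, especially deep ones, possibly because accumulated errors make them look repetitive. For kelp that's only a suspicion, but I could end up remaking good libraries.

So I'll merge another way. I'll pool every sample's consensus sequences, uniquely named by sample, in a FASTQ with constant high qualities, and run ustacks with `-m 1 -M 2 -N 4`. Then I'll keep tags found in at least 45 individuals. If cstacks is at fault, these should include nearly all its shared tags and many more. Alleles left as separate references would hide SNPs, so before aligning reads I'll run all-against-all blastn and keep one tag per group at 98% identity or above.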